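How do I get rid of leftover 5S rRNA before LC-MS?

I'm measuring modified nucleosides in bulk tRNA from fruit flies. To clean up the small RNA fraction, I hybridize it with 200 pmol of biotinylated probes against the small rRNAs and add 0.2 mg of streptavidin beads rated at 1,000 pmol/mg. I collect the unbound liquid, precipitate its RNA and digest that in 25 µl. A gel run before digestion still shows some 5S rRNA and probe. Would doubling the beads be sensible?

Yes, double the beads to 0.4 mg and leave the probe amount alone. Your present capacity only just equals the probe, and beads often bind less of a bulky hybrid than of a free oligo. Seeing leftover probe also points to incomplete capture.

Extra beads can backfire when captured RNA is digested while still on them in a very small volume. In that arrangement, a larger pellet can reduce the product released into solution. You are digesting the unbound fraction, and the beads are gone before the nuclease arrives, so that concern doesn't apply.

Mix well during binding, let the liquid clear fully on the magnet, and transfer it to another tube. Put that tube on the magnet again to catch stray particles, then precipitate as usual. Run equal fractions of input and cleaned material on a gel to confirm that the 5S band has faded and the tRNA remains. If the probe disappears but 5S persists, work on hybridization next. Once the cleanup is satisfactory, use it unchanged for every sample.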